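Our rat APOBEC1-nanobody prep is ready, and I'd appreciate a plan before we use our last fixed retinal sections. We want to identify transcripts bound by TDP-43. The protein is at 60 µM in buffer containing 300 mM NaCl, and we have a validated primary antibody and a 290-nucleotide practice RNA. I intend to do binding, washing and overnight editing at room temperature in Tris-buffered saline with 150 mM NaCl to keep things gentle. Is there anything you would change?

I would separate targeting from editing, because your proposed conditions will probably keep the enzyme off throughout. Either 75 mM NaCl or a temperature of 25 °C can leave this purified fusion with no editing visible by Sanger sequencing. It needs low salt and warmth together.

First, establish activity on the practice RNA. In 50 µL, use 1 µL of protein to give 1.2 µM, with 0.1 µM RNA, 20 mM Tris pH 7.5, 5 mM DTT and RNase inhibitor. Carried-over salt equals stock concentration × added volume / reaction volume, so the protein supplies 6 mM NaCl. Count the other ingredients likewise and top up to about 20 mM. Incubate at 37 °C for 16 hours.

Alongside it, run a reaction without enzyme and others at 50, 75 and 150 mM NaCl. The exact threshold is unknown and findings elsewhere are mixed, so verify the behavior of your own fusion before spending tissue.

Next, amplify and sequence the RNA, and score sense-strand peak heights as T/(C+T). Unpaired cytosines following A or U are the best places to look. Be satisfied with roughly 25%, and treat signals under 5–10% as unreliable. A blank should send you to the final salt and incubator temperature before the protein or primers.

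Then move to the sections. After the primary antibody, apply the fusion and wash off the excess on ice in PBS. This reversibly blocks premature editing. Give two cold rinses in the low-salt buffer, and start editing by incubating in it overnight at 37 °C. Titrate around 1 µg/mL on spare material, as too much or too little fusion costs specificity.

Finally, allow for substantial background. Require each edit cluster to appear in three replicates, subtract buffer-only clusters, and confirm enrichment of known TDP-43 sites against sections that received no primary antibody.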